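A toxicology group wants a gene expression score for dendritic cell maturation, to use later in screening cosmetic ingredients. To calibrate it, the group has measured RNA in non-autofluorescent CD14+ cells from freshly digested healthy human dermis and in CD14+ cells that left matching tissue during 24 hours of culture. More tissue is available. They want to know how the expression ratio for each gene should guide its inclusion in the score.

Begin with what enters each tube. The digest contributes CD1c+ dendritic cells and CD1c− macrophages. The macrophages express little CCR7 and remain in cultured tissue, so the emigrants are essentially the dendritic subset.

For one gene, let a be its relative abundance in fresh dendritic cells, b that in emigrants, and m that in macrophages. If macrophages provide a fraction f of the digest sample's RNA, the measured ratio is approximately

R = b / [(1 − f)a + fm].

The desired ratio is b/a. For an unchanged dendritic-specific gene, b = a and m = 0, giving R = 1/(1 − f). That is a false doubling when f is one half. An unchanged gene with m greater than a falsely falls. Recovering b/a for every gene requires f = 0, which means **sorting CD14+CD1c+ cells from both sources**.

1. Release cells with a collagenase tested for marker preservation, such as a suitable type IV.
2. Select live, single CD45+HLA-DR+CD3−CD19− events, then remove autofluorescent macrophages and XCR1+ cDC1.
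3. Collect CD14+CD1c+ cells using separate fluorescence-minus-one controls for each source. Include dim positives, since culture lowers CD1c slightly, and pilot the small yield.
4. Collect the digest's CD14+CD1c− cells to measure m. Falling genes that match this profile suggest contamination.
5. Verify that fresh targets are CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Confirm maturation with CD80 and CD86, since surface CD83 may stay negative. Gate on none of these, because lectins and maturation markers shift.
6. Choose score genes from the new ratios.

The derivation assumes that CD1c− cells neither leave nor become CD1c+. Support is thin and findings differ among groups, so examine digested leftover tissue and restain each sorted subset after a day in culture. Even the corrected ratio includes culture effects and may be compressed by digestion-induced maturation. It may not transfer to inflamed skin.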